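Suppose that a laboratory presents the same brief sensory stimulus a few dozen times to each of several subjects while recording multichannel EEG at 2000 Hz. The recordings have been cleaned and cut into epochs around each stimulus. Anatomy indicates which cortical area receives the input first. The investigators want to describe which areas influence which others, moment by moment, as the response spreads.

Question 1: Should all epochs feed one model?

Usually they should not. A General Linear Kalman Filter fitted jointly adapts quickly but has high variance. Fast sampling demands many lags, which multiplies spurious connections, so customary adaptation constants can leave the real driver hidden. Joint fitting suits cases where timing is crucial and delays are known, after antialiased downsampling to about 500 Hz with proportionally fewer lags. Constants near 0.001 are a slower, less tested alternative.

Question 2: What should be computed instead?

Filter each epoch individually, with both constants at 0.02–0.05. Make the order the longest expected delay times the sampling rate, so 4 ms needs eight lags. Convert each epoch's coefficients to squared partial directed coherence, and only then average. This suppresses errors, although peaks come later.

Question 3: Would small residuals confirm the network?

No, because wrong networks can predict well. Bootstrap, across subjects, the expected driver's peak summed outflow minus the runner-up's. The 95% interval should lie above zero. The recommended values rest on little evidence, so also try nearby orders and constants.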